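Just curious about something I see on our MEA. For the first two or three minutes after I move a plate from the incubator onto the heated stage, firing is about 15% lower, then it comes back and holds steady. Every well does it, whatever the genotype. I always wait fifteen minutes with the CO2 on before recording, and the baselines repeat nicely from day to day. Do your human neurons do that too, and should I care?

A brief dip like that is normal for cultured neurons, human ones included, and I wouldn't worry about it. It is small, affects every genotype and is over long before you record, and your repeatable baselines show that the routine is working.

The likeliest cause is slight cooling during the transfer, since firing is sensitive to temperature and the stage takes a few minutes to warm the medium again. Movement of the medium and a small rise in pH as CO2 escapes can contribute too. There is no need to work out which matters most. People commonly allow ten to twenty minutes for settling, so I'd keep your fifteen and put it in the methods.

The one time it matters is when you add a drug, because opening the lid and pipetting can cause a similar disturbance that looks like a fast response. Use a small, prewarmed addition, treat vehicle wells identically, and let the plate settle again before measuring. If you need those first few minutes, compare them with the vehicle wells over the same window. For ordinary baselines, carry on as you are.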